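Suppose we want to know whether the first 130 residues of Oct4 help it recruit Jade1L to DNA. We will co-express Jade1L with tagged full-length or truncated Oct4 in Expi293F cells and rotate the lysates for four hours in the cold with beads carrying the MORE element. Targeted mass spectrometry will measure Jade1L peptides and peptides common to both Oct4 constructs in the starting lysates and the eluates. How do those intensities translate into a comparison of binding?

Begin with what puts Jade1L in the eluate. Below saturation, a simple model is

B = P × (k × A × s + b),

where B is bound Jade1L, P is input Jade1L, A is the Oct4 the beads would capture if all of it survived, s is the surviving fraction, k is recruitment strength, and b is background binding.

The data depend on the product of k and s, so missing bait looks like weak binding. Oct4 lacking its first 130 residues appears to be selectively degraded in this lysate during bead incubation, by an amount not yet established. Cold and the usual protease inhibitor cocktail cannot be relied on to keep s near one, and an input taken beforehand says nothing about it. Changing the detector does not help, because the loss comes first. Deal with the terms in this order.

1. Protect s. Before adding beads, give every lysate, including controls, the usual cocktail plus 20 µg/mL MG-132, which appears to block the loss. Dilute a 10 mg/mL DMSO stock 1:500, and supplement the dilution and binding buffers to match. No later arithmetic can recover a vanished construct.

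2. Keep binding conditions equal. Save an input, bind for four hours at 4 °C in 100 mM KCl, and wash three times at that salt concentration.

3. Remove P by calculating R = B/P. Full-length Oct4 lowers co-expressed Jade1L while the truncation does not, so inputs will differ even with MG-132.

4. Remove b. Jade1L binds MORE beads weakly by itself, so run a Jade1L-only lysate and subtract its ratio, R₀. This leaves R − R₀ = k × A × s.

5. Match A × s. Use the shared Oct4 peptides to choose lysate amounts that give similar bait recovery below saturation.

Under those conditions, read a lower R − R₀ for the truncation as weaker recruitment of Jade1L.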